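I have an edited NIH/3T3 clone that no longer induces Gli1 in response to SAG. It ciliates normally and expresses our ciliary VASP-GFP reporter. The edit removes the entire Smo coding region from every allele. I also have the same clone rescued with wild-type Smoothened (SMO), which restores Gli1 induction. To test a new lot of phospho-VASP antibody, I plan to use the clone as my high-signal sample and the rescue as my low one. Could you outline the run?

Ciliary phospho-VASP reports local PKA activity, and a SMO protein can lower it without switching on transcription. That matters when cells express a mutant such as W622A/R632A/R633A, which suppresses the reporter despite failing to induce Gli1. Such experiments need separate predictions for the two readouts, with A635S, designed to make the pseudosubstrate a substrate, as the control for weaker suppression.

Your clone has no Smo coding region, so it makes no SMO that could suppress the reporter. Your high and low assignments are appropriate, and you can proceed with those two lines.

1. Grow both lines under your usual ciliation conditions, and treat them with 100 nM SAG for 24 hours.
2. Stimulate with 100 nM forskolin for 15 minutes. Adjust the dose if necessary to get an intermediate response, since saturation could shrink the difference between the lines.
3. Include a coverslip of the deletion clone treated with the PKA inhibitor H89. Its signal should fall if the antibody is reporting PKA-dependent phosphorylation.
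4. Fix and stain the coverslips together, including the old antibody lot if any remains. Acquire all stacks with identical settings.
5. Make sum projections, find the cilia in the GFP channel, and widen each mask by about ten pixels. For each channel, take the ciliary mean minus the mean of the surrounding ring.
6. Divide the corrected phospho-VASP value by the corrected GFP value, and compare the lines using biological replicate means.

Accept the lot if the deletion clone reads reproducibly above the rescue and H89 blocks the response. Experience with this assay varies between labs, so check the size of that gap in your own hands. If only the old lot separates the lines, titrate the new antibody before using it for experiments.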